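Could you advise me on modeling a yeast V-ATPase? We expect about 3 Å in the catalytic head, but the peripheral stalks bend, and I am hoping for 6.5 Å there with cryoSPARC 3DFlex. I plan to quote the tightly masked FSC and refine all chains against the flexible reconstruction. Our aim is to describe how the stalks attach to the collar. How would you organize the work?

A 3DFlex map is made by learning a deformation for each particle and compensating for it during reconstruction. This can greatly clarify moving parts. Sometimes, though, the resulting half-maps also show spurious high-resolution agreement, visible in the unmasked FSC and absent from the curve you intend to quote. My own suspicion is that the program overfits background noise.

1. Run a conventional focused refinement on the same stack, and compare the stalk density.
2. Plot unmasked and tightly masked FSCs to Nyquist for both jobs. Mark the start of any plateau or rise peculiar to unmasked 3DFlex.
3. If neither unmasked curve has one, use the clearer map.
4. If only 3DFlex has one, I would split the building, accepting that your original plan could give an equally good model. With stalks at 6.5 Å and an onset around 4 Å, filter the 3DFlex map to 7.5 Å and place known or predicted stalk structures in it. Build the remaining chains into the conventional map, and refine the whole enzyme against that map before describing the attachments.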